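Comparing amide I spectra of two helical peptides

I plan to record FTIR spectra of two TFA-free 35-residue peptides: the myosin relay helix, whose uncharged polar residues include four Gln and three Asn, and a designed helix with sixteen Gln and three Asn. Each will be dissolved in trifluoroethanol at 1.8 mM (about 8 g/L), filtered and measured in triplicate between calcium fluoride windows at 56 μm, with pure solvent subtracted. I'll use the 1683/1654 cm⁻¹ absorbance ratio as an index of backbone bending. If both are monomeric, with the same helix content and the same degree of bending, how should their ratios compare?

The ratio measures backbone bending only if other absorption at these frequencies is small or equal in both peptides. Gln and Asn side chains contain primary amides whose carbonyl bands lie at roughly 1670 to 1690 cm⁻¹, with strengths comparable to a backbone amide. Each peptide has 34 backbone amides, but one has seven side-chain amides and the other nineteen. Neither solvent subtraction nor TFA removal eliminates them.

For a rough estimate, take backbone absorptivities of 500 M⁻¹ cm⁻¹ per amide at 1654 cm⁻¹ and 120 at 1683 cm⁻¹, and side-chain values of 100 and 300 respectively. The backbone alone gives 4,100/17,000, or 0.24. The relay helix becomes 6,200/17,700, or 0.35, and the designed helix becomes 9,800/18,900, or 0.52. Trifluoroethanol may shift the bands, but the twelve extra amides would have to contribute almost nothing at 1683 cm⁻¹ to be negligible, which is unlikely.

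Saturation is not a concern. At 1.8 mM and 56 μm, the peptide's peak absorbance is roughly 0.2, and modest concentration losses on filtering cancel in the ratio.

The designed helix should therefore show a clearly higher ratio, by very roughly 50%, despite identical bending, and would wrongly appear more bent. Even in the relay helix, side chains could supply about a third of the 1683 cm⁻¹ absorbance. Before comparing backbones, subtract side-chain spectra measured with model primary amides in trifluoroethanol, scaled to seven and nineteen groups, or use backbone ¹³C labelling to separate the bands.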